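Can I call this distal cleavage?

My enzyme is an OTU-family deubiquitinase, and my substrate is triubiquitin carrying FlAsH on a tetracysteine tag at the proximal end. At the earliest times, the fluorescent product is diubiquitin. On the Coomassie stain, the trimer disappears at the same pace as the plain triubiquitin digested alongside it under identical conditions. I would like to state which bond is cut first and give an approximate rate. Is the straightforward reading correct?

It is. The concern with FlAsH is that it impairs USP54, making cleavage look slower than it is, and other deubiquitinases need testing before you trust the dye with them. You have a different enzyme, and your parallel digest is exactly that test. Since plain and labeled chains are consumed equally fast, keep your substrate.

The dye marks the proximal ubiquitin. A fluorescent dimer therefore contains the proximal and middle units, which means the distal ubiquitin was removed. You should find the matching nonfluorescent monomer on the stained gel. Base the assignment on lanes where little trimer has been used, because a second cut can later release fluorescent monomer and blur the picture.

For the rate, measure the trimer band in unsaturated images, express it as a fraction of its starting intensity, and fit exp(−k_obs·t). Describe the result as an apparent rate at your stated enzyme and substrate concentrations. Include the plain-chain lanes in your figure so that readers can see the label was tolerated.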